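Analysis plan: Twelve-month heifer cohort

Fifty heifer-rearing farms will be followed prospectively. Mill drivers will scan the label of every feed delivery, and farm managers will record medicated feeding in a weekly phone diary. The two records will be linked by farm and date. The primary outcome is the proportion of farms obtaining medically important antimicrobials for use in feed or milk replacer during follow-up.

Agreement between scans and diaries will not be taken as evidence of completeness. Drivers never handle premixes sold by veterinarians, and managers may omit those same products. We will therefore request prescriptions and sales ledgers from each farm's practices and classify every prescription as mill-filled, clinic-filled or unfilled. A purchase or reported use in any record will make a farm positive. Scans and diaries might miss around half of positive farms, but this uncertain figure will not be used for adjustment. Wherever veterinary records are unavailable, the proportion will be presented as a minimum.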